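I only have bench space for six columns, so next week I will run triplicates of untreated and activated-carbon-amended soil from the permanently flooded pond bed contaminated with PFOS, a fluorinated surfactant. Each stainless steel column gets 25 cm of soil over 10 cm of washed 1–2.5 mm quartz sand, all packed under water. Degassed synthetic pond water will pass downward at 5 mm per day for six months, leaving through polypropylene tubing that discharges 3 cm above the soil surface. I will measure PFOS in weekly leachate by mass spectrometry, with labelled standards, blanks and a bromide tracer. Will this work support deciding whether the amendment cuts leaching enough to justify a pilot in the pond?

The weekly PFOS concentrations should be a fair record of what leaves the columns. Labelled standards correct for recovery and for differences in ion suppression, blanks reveal contamination, and steel and polypropylene are suitable materials. Coarse, washed quartz has little surface area or organic matter, so it should retain little on its grains.

Air would be a bigger concern, because PFOS collects at air-water interfaces, and coarse sand draining freely beneath finer soil can become unsaturated and hold it back. Here, though, the outlet sits 3 cm above the soil surface, which keeps both layers under positive water pressure. Packing under water and degassing the feed deal with trapped bubbles. The columns should stay saturated, just as the pond bed does.

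We also need enough water to pass. Six months at 5 mm per day is about 900 mm. Assuming a porosity near 0.45, the soil holds roughly 110 mm, giving about eight pore volumes, while the sand adds around a week of delay. That might be short if we were waiting for PFOS to cross clean soil, but this soil is already contaminated, so the leachate will reflect its pore water within the first few weeks. Water spends about three weeks in the soil, allowing ample contact with the carbon, and bromide will reveal any short-circuiting along the walls.

Finally, three columns per treatment must be able to show a worthwhile effect. If cumulative release varied by 25 percent between columns, the standard error of the treatment ratio would be about 20 percent. A marginal benefit could be missed, but the severalfold reduction that would justify a pilot would stand out clearly. Performance over years and mixing at full scale are questions for the pilot itself.

Yes, we can be fairly confident that this work will support the decision. The columns match the flooded setting and run long enough to show a useful reduction, so we should go ahead next week as planned.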